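Dear colleague,

Germlings of the fungus Trichoderma slip neatly through a cell sorter's nozzle, which makes them tempting material for finding better enzyme secretors. Yet good variants can look ordinary until they have been induced for days, probably because their advantage needs heavy secretion. Screen before the real work begins, and you can discard your best candidate. Now consider your proposal.

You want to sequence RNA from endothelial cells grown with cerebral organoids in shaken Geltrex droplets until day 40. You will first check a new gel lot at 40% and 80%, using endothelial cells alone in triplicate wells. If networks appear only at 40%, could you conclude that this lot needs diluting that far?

Your wells are those germlings, assessed before the job has made its demands. Without shaking, firmness brings no benefit. Your check also lacks the tissue on which the networks will form, so it underrates 80% twice, and could leave you with broken droplets and little to sequence.

You couldn't draw that conclusion, because even a suitable lot behaves that way. The droplet ferries cells to the organoid as it degrades, and needn't support networks by itself. Start at 80%, with 50,000 cells in 25 µL, as 60% already breaks easily. Judge the lot on shaken organoids, and dilute only if their networks are inadequate and softer droplets survive your handling.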